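Three-dimensional genome models aim to place chromosomes in the nucleus using the frequencies with which DNA regions touch. Rare contacts between chromosomes are often dropped as noise, although together they position the chromosomes, and the model becomes distorted.

Vessel tracking aims to time fishing trips, often by cutting tracks wherever a position falls inside a port. Transmitters sometimes go quiet near shore, so real stops go unrecorded, separate trips merge and durations read too long.

Both rules erase one class of real event, the sparsely recorded one.

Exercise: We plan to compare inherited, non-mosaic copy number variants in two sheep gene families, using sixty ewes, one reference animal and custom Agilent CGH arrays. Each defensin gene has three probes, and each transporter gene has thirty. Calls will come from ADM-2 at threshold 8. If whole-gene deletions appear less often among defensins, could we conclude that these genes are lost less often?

Solution: One cutoff judges groups that supply unequal amounts of evidence, so its misses will fall unequally. At equal depth and noise, thirty probes score about three times as high as three. Defensin deletions correspond to the rare contacts and silent stops, and losing them could create the entire difference.

On human arrays, threshold 8 can remove half the true calls yet pass long, shallow artifacts. For sheep this is a suspicion, to be tested with known short deletions. Unlike pooled contacts, each recovered call must also be judged individually. Call at 6, with Fuzzy Zero off, at least two probes and a mean log2 ratio below −0.3. Require a third of the probes to reach −0.8, or two for a three-probe gene. Inspect all profiles and confirm deletions by qPCR before comparing the families.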